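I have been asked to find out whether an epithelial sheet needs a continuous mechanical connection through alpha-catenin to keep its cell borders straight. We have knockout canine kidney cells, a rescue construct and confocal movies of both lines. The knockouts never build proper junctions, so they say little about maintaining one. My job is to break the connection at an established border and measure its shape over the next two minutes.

What I need is a joint that bears load and then actually comes apart. PhoCl or PhoCl2c is tempting because it is covalent, but I cannot count on tension to separate it quickly. In talin, these inserts can leave cells spread even under violet light strong enough to risk damage. The reason is unknown, and other proteins may differ.

I will use noncovalent AsLOV2-Zdk2, which holds for minutes in darkness and opens under weak blue light. The variant matters because partners reconnect between pulses. V416L rebinds about three times more slowly than wild type, making it my choice. Fast-rebinding I427T is out.

Will it hold? The surviving fraction is exp(−t/lifetime), with lifetimes of roughly 170 seconds at 11 pN and 75 seconds at 16 pN. About two thirds should survive 30 seconds at the higher load. Sustained loads near 20 pN may be too much.

First I will pick an insertion-tolerant site between the beta-catenin-binding and actin-binding regions. I will coexpress N-terminal fragment–mCherry–AsLOV2(V416L) and Zdk2–YPet–C-terminal fragment in the knockouts. Together they must restore junctions in the dark, and neither should alone. That check is essential, since the evidence extends only to talin and desmoplakin in culture.

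I will image at 514 and 561 nm, avoiding 488 nm because it opens the pair. After a baseline, I will pulse one border repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations. Cells carrying light-insensitive AsLOV2 (C450A, L514K, G528A, L531E and N538E combined) get identical light and should not respond.

I will follow both colors for separation and compare cell area and border shape with baseline and unlit neighbors. If little changes, I will shorten the pulse intervals while keeping controls unaffected, then try stretch and another split site before calling the connection dispensable.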